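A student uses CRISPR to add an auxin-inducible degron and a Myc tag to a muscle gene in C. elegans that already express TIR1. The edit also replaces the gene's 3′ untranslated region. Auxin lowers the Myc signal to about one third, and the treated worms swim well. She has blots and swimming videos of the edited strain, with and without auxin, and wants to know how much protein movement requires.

**Do the treated worms have a third of the normal protein?**

They do only if editing left the starting level unchanged. A new tag or untranslated region can raise or lower it unpredictably. Had it doubled, two thirds of normal would remain. Myc blots cannot settle this, since the parent gives no band.

**What should she measure and calculate?**

She should test the TIR1 parent and independent edited lines, on and off auxin, using stage-matched worms in at least three biological replicates. Every group needs swimming scores over time and a loading-normalised protein measurement by native antibody or targeted mass spectrometry. The fraction of normal is W = B × r, where B is untreated edited/untreated parent and r is treated edited/untreated edited. All three need uncertainties. Auxin should not affect the parent, and Myc should confirm r.

**What if B is high, W is near one, and auxin improves swimming?**

That pattern suggests auxin is correcting harmful overexpression. Learning what movement requires would take more complete degradation or a conditional knockout.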